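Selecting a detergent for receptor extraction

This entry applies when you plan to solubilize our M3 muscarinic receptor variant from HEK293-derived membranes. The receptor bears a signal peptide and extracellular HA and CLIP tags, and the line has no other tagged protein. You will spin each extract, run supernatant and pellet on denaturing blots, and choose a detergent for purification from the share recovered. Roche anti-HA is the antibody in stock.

1. Order NEB's anti-SNAP antiserum, which recognizes CLIP, and probe with it. With this construct and cell background, Roche anti-HA leaves the main, mature, N-glycosylated species undetected. You would be choosing a detergent by how it extracts a minor, faster-running form.
2. Heat equivalent portions of supernatant and pellet at 60–65 °C in reducing sample buffer. Matching the portions makes their signals comparable.
3. Include non-expressing membranes, so that you can distinguish the mature band near 110 kDa and the faster band from background.
4. Test a dilution series, because adding bands requires linear signals. If both are linear, try summing them after background subtraction and calculating supernatant / (supernatant + pellet). Otherwise, measure recovery by an independent assay.

A new lab member asks, "Does anybody actually know why the HA antibody skips the big band?"

The explanation is unsettled. Shielding by glycans is one guess, and clipping or modification of the tag is another. The antiserum sees both forms regardless, so use it to pick a detergent that recovers the mature receptor well.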